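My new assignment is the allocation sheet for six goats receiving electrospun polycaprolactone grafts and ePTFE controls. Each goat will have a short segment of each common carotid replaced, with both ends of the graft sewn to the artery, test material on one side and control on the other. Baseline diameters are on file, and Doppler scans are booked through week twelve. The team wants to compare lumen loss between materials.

Two grafts in one goat's neck make me think about drainage. When both empty into the jugulars, both veins can narrow and the brain can swell, though labs report this unevenly and anyone using such shunts should check by scanning the veins. Ours run from artery to artery. Neither jugular receives an anastomosis or shunted flow, so that cause is absent.

I'll keep the paired design. Three randomly chosen goats get the test graft on the left and three on the right. We'll monitor as usual and analyze within-animal differences, accounting for every implant.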